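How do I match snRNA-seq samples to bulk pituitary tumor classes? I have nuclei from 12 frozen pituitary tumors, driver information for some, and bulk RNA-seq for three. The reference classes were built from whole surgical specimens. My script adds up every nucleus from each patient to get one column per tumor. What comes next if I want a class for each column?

Change the adding step first, so that it sums raw counts from neoplastic nuclei only. Find them with markers and inferred copy number, and skip patient integration. A total over all nuclei is an unreliable imitation of bulk, because sampling, nuclear recovery and RNA content all alter the mixture. Trapped normal gland or leukocytes can then decide which references look closest.

Next, quantile-normalize to the reference's log values. Fit batch and genotype in the reference, using only genotyped samples not dominated by normal tissue. For each gene, compute mean(observed − expected for genotype) in your genotyped tumors and subtract it throughout. Restrict to the class-defining variable genes, and impute absent ones by averaging roughly 15 bulk neighbors by cosine distance. Center like the reference, project onto its unchanged embedding, and use nearby labels.

Run your existing columns separately too, favoring the neoplastic result where they conflict. Reports on this are mixed, and it needs validating in pituitary, so see which version agrees with your three bulk samples and with lineage markers.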